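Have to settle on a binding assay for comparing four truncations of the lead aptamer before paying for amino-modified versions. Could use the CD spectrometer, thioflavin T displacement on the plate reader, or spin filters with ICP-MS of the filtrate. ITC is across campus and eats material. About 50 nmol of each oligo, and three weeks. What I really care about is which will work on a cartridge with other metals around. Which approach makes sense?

Use spin filters with ICP-MS. It is the only one of these options that directly measures lead binding in a mixture of metals. CD reports folding and thioflavin T reports dye loss, and other cations can change both.

1. Spend the first few days on controls. Use prerinsed 3 kDa regenerated cellulose filters and start with 5 mM MgCl₂ at pH 6.0, checking the pH after spiking. In dilute buffer alone, DNA tends to hold divalent metals regardless of sequence, and magnesium probably occupies those nonspecific sites. Avoid phosphate and EDTA. Check that at least 90% of the lead passes without DNA, and check DNA retention at 260 nm. If lead sticks, precondition the filters with the same lead solution.

2. Compare the truncations with the parent and a poly-T or alternating GT control, since a guanine-rich scramble may still fold. The medium suits Sepharose cartridges, so confirm that the control binds little in solution too. Heat to 90 °C for five minutes and cool slowly, then incubate 100 nM lead with 0, 0.1, 0.3, 1 and 3 µM DNA for an hour. Duplicates at 0.4 mL use under 4 nmol of each oligo. Spin through only about a quarter of the volume to limit disturbance of the equilibrium, then dilute the filtrate in 2% nitric acid.

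3. In week two, choose a DNA concentration that binds about 80% of the lead and add competitors at your real sample levels, especially calcium, magnesium, potassium, zinc and copper. Run triplicates with matching DNA-free controls, and measure all the metals. Copper may bind whatever the sequence. If the mixture suppresses binding, test them singly.

4. In week three, repeat the best two in real matrix, and check binding after five minutes and release with your intended eluent.

Choose the shortest sequence that holds lead well in the mixture and clearly beats the control. Immobilisation can change the ranking, so order the best two with a spacer, such as amino-C12, if you can afford it.

If filter losses remain high, fall back on equilibrium dialysis with ICP-MS. CD is useful for checking whether a poor binder has lost its fold, while thioflavin T is better for screening dozens of sequences. I would skip ITC.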